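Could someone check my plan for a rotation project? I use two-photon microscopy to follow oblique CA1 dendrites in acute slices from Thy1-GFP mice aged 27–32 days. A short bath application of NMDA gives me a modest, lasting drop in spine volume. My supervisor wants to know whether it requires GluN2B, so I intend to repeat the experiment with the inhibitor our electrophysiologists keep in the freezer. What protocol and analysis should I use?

Most people would use Ro 25-6981, probably the drug in your freezer, but it spares this shrinkage even at doses that halve NMDA receptor current. It limits ion flow through an allosteric site, while shrinkage relies on agonist binding and the GluN2B tail without requiring ion flow. Ifenprodil binds the same place and may also give a false negative. Use conantokin-G, which competes at the GluN2B glutamate site.

1. Pretreat for 40 minutes with vehicle or 2 µM conantokin-G, and continue treatment until the last stack.
2. Select about 15 spines across several branches. Image them every 4 minutes for a 30-minute baseline.
3. Deliver 20 µM NMDA for 3 minutes, or your established dose, and follow them for another hour.
4. Compute F/F₀. Here F is integrated spine fluorescence after background subtraction and correction for overall brightness, and F₀ is its baseline average. Reject experiments with fitted baseline drift above 7%, which could obscure so small an effect.
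5. Compare the 50–60 minute window using one value per animal. Plan on eight or nine animals per group, then adjust for your variance. Expect the peptide to remove roughly three-quarters of the shrinkage.

Should shrinkage persist, test your peptide stock on NMDA receptor field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. They should fall by about two-thirds, though that only shows the stock is active. If possible, also run D-APV, which should stop shrinkage, and MK-801, which should not. If MK-801 does stop it, ion flow probably matters in your slices and Ro may be informative.

Conantokin-G cannot distinguish pure GluN2B receptors from those also containing GluN2A, and its selectivity data are limited. GluN2B deletion or tail replacement gives firmer evidence. Finally, keep imaging as your readout, because inhibiting GluN2A weakens synaptic depression without stopping shrinkage.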